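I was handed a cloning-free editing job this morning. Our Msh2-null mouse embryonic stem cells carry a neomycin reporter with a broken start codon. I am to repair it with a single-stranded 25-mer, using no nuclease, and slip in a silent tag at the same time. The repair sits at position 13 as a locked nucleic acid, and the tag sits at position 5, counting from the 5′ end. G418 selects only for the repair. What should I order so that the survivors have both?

A plain backbone would give me tags in only about a tenth of survivors, because an endonuclease apparently clips off the 5′ arm after annealing. I need to stop cuts between the tag and the repair. I'll keep the tag as ordinary DNA and make linkages 5–6, 6–7 and 7–8 phosphorothioate, leaving the rest phosphodiester. Most survivors should then carry both. Capping the end won't stop an internal cut, and a block further inward leaves cleavable bonds beside the tag. The evidence covers one locus, so I'll pilot both backbones.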